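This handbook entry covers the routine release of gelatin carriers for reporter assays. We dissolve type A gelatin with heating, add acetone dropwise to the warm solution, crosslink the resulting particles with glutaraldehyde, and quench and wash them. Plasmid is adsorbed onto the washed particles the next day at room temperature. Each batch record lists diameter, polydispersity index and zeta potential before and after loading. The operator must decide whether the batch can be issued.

These readings come from particles that form when acetone drives gelatin out of solution and that are then fixed chemically. Warm gelatin is a concern in a different preparation, where free gelatin and plasmid assemble together in water and mixing at 55 °C yields oversized, uneven complexes. Here the DNA meets finished particles at room temperature, so the standard procedure applies.

1. Confirm that the acetone was added at the temperature specified for this process. Temperature rules for assembly with DNA in water give no grounds for changing it.
2. Compare the unloaded diameter and polydispersity with the lab's acceptance ranges, because these show whether particle formation went normally.
3. Compare the loaded and unloaded readings in the same dispersant, because pH and salt affect them. Bound DNA should make the zeta potential less positive, while a large jump in size suggests clumping.
4. Pellet an aliquot and assay the supernatant for DNA, since size alone does not establish loading.
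5. Issue the batch if all values are in range, as no extra thermal treatment is needed.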